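If you worked on cancer-treating adenoviruses, you would assume that tumour cells which neither die nor release virus had escaped infection. Yet mouse cells can admit the virus, make its early protein and become more visible to the immune system, with infection going no further. Any test that waits for a late event overlooks whatever ends earlier.

Now take a question about nutrition.

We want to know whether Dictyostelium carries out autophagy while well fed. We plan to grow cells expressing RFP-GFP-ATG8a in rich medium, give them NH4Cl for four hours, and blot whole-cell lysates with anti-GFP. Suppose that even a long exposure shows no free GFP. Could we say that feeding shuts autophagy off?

Notice that we too would be judging a whole pathway by a late event, and would miss any traffic that halts before it. Reaching the lysosome corresponds to viral entry. Splitting GFP from RFP corresponds to making new virus. Should the first happen without the second, we would call active cells idle.

The analogy cannot tell you where digestion halts, so here is the fact you need. In these cells, after NH4Cl, the reporter can shed ATG8a and persist as joined RFP-GFP, with no free GFP detectable. So look near 54 kDa, and check that anti-RFP recognises the band too. Divide its anti-GFP signal by the total of that band and the 70 kDa reporter. Then run an identically fed and treated ATG12 knockout alongside, and take a higher fraction in wild type as your evidence for autophagy.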